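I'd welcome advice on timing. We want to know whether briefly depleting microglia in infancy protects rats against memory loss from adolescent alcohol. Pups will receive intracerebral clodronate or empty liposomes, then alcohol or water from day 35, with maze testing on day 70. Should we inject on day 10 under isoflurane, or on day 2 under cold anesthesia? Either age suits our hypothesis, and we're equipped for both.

Most people would ask whether microglia will still be missing when alcohol starts, but counts recover in roughly eight days and you allow at least twenty-five.

I'd think more about the fact that your baseline animals receive a carrier which the target cells take up. Cells disturbed once may respond differently to a later insult. The damage then gets credited to that insult alone, and eliminating the disturbed cells appears protective, even if there would ordinarily be nothing to protect against.

For you, empty liposomes might leave microglia more vulnerable to alcohol. You would overestimate both the harm from drinking and the benefit of depletion. That combined effect is hypothetical, particularly across a gap of weeks. What is known about age is narrow: empty liposomes can change microglial shape on day 2, with no detectable change on day 10. The evidence is thin, and age hasn't been disentangled from anesthetic.

I'd therefore lean towards day 10, but the choice won't clear the vehicle by itself. Cross alcohol and water with four treatments: no injection, saline, empty liposomes and clodronate. Saline against no injection tests the procedure, and empty liposomes against saline tests the carrier. Examine microglia about 24 hours after injection, including the percentage of unbranched cells. Look at clodronate's effect in the water group too, since day 10 depletion can itself impair alternation in females.

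Finally, estimate the alcohol deficit within each treatment and sex, and compare these by interaction contrasts with confidence intervals. Claim protection against alcohol alone only if the deficit is similar in all three controls and smaller after clodronate.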